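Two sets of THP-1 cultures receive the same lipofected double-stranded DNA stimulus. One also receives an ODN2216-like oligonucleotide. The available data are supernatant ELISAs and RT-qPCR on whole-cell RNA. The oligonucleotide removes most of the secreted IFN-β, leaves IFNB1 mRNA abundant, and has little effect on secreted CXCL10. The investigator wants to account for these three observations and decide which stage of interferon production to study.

Secreted protein is roughly mRNA abundance multiplied by translation per message and the fraction released intact, accumulated over time. Since IFNB1 mRNA has not fallen, a later term has, or the assay is wrong.

Write translation per message as G × R, where G is the global rate and R is the transcript's relative advantage. Steady CXCL10 constrains only the product. G can collapse while R for CXCL10 rises, as happens in THP-1 cells transfected with G-rich DNA. CXCL10 therefore cannot stand in for G, and both terms need measuring.

First isolate the treatment. Compare it with stimulus plus an equal mass of a control carrying thymines in place of terminal guanines. Include untreated cells, several batches and a viability assay.

Messages carrying more ribosomes sediment farther, which gives access to G. At about eight hours, add 100 µg/ml cycloheximide and resolve cytosolic lysate on a 10–50% sucrose gradient. Loss of polysomes in the 254 nm trace indicates shutdown.

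For individual transcripts, collect about four fractions and add equal foreign RNA before extraction and RT-qPCR. Each PCR cycle doubles the product, so recovered template is proportional to 2^(−Ct). Dividing target by spike cancels recovery differences:

A = 2^(Ct_spike − Ct_target)

Dividing again removes overall abundance:

Share in a fraction = A / (sum of A across fractions)

A lighter IFNB1 distribution with a heavier CXCL10 distribution indicates escape. Without gradients, a ten-minute pulse of 1 µg/ml puromycin at six hours, immunoblotted against total protein, estimates G alone.

The remaining terms supply the controls. Test release by measuring lysate interferon, with brefeldin A as the retention control. Test delivery by complexing the DNAs separately. Test timing with staggered cycloheximide additions, where similar losses of both cytokines argue against earlier CXCL10 production.

Because extra mRNA can offset low G, as with caspase inhibition, every rescue needs mRNA and puromycin measurements. Normal translation would point to secretion, stability or assay interference. None of this establishes whether shutdown causes or follows cell death.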